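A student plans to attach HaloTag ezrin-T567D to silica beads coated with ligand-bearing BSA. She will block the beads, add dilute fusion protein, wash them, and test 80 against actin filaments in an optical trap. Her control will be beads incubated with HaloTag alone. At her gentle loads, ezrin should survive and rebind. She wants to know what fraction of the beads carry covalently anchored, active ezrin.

**1. If her control is silent, should she expect every binder to carry anchored ezrin?**

No. Blocked beads exposed to this fusion can bind once even without the coupling ligand, so her count could be too high. This has been seen only in passing, and its frequency is unknown. Load might pull off adsorbed protein, or a poorly accessible molecule might seldom bind.

**2. Which control does she need?**

She needs ligand-free BSA beads, blocked, incubated with the full fusion and washed exactly like the coupled ones. HaloTag alone has no actin-binding domain, so it cannot reveal adsorbed active ezrin. She should scan 50 to 100 of each kind, continuing after any first event for about ten times the usual gap between events on repeating beads.

**3. What if ligand-free binders bind once while coupled beads rebind readily?**

Requiring two events is then workable, although it has not been shown to improve counts. She should count repeaters as active, list single-event beads separately, and report the fraction with and without them.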